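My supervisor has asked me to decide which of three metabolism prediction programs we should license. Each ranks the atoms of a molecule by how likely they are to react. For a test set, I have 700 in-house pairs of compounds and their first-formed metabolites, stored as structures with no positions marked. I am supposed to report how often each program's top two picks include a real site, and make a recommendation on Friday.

Everything rests on my answer key. If it contains extra atoms, a program earns credit for wrong guesses, and we could buy the weaker product.

Our pairs leave out cofactors, so I cannot just grab any mapper. RXNMapper is apt to produce partly right answers about three times as often as maximum common substructure matching, apparently by assigning old atoms to newly attached groups. LocalMapper does not share that shortfall overall.

I will build the key from substructure matches after normalising charges and tautomers. Additions get the atom with a new neighbour, dealkylations get the departing carbon, and hydrolysed esters get the carbonyl carbon. I will add equivalent atoms by symmetry, log the rule used, drop records with several changes and resolve complex cases manually.

Support for that mapper preference is limited, so I want a chemist to mark 140 random pairs independently. I will list exact, partial and neighbour-only agreement separately, since an inflated key would pass an overlap test. Once I have searched the partial matches for relocated atoms, I can score the programs.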